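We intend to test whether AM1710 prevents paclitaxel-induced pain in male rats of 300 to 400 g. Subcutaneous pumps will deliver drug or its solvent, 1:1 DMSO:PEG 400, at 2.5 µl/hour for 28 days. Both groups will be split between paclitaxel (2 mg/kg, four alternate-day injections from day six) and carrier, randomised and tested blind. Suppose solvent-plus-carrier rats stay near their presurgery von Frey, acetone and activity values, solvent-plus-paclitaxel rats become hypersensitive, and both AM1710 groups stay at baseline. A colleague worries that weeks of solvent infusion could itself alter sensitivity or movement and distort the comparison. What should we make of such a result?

I'll start with how much solvent the rats actually receive. At 2.5 µl an hour, it is 60 µl a day, half of it DMSO. For a 350 g rat, that is roughly 0.1 g/kg daily of each component, delivered slowly. DMSO can affect nociception and either solvent can irritate tissue, so the concern is reasonable, but this is a small systemic exposure, and any irritation should be centred on the pump site, away from the paws.

What would the solvent have to do to mislead me? If it caused hypersensitivity or sedation, the solvent-plus-carrier rats should drift from their presurgery values, and they don't. If it were analgesic enough to conceal neuropathy, the solvent-plus-paclitaxel rats shouldn't become hypersensitive, and they do. It might slightly alter the size of the paclitaxel response, but every group receives the same infusion, so that would not explain the difference made by AM1710. A saline-pump group would add little to this comparison.

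Could AM1710 simply make the rats too sluggish or insensitive to withdraw? It would have to blunt responses enough to cancel the whole paclitaxel effect. Yet activity stays normal, and the AM1710-plus-carrier rats keep their baseline sensory responses, so general suppression is a poor explanation.

I would take the result at face value: AM1710 prevented paclitaxel-induced mechanical and cold hypersensitivity from appearing in these male rats during infusion, with no detectable disturbance of baseline sensitivity or activity. The design already answers the colleague's worry. I'd report the drug-by-paclitaxel interaction over time alongside the stable solvent controls. If I also wanted to claim that protection outlasts treatment, I would continue testing after pump removal and washout.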